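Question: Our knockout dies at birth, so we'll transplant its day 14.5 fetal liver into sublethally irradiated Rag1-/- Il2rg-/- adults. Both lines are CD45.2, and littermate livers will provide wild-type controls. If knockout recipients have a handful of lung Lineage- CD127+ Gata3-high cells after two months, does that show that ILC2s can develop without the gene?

Best answer: That reading rests on the recipient being unable to supply anything similar. Deficiencies can leave remnants, and when remnants and transferred material share every marker measured, they get counted together. Your handful could be all host, making an essential gene seem optional.

The closely related Rag2-/- Il2rg-/- strain can keep a few lung cells of that very phenotype, so it isn't proof of donor origin. They aren't seen everywhere, and in your Rag1 line they are just a possibility to test.

Stain irradiated, ungrafted mice from your colony alongside both groups. Require ST2 and CD25 too, since the known host cells express neither. Verify that this gate is virtually empty without a graft and populated by wild-type liver. Knockout counts clearly above that baseline would support your claim, whereas Gata3-high cells missing those markers need genotyping first.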